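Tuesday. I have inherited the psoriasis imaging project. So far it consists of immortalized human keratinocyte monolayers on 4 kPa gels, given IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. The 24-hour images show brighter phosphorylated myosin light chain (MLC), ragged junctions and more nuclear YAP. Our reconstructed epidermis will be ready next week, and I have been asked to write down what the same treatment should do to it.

If I simply wrote "more phospho-MLC", I would probably have the sign backwards. The soft gel is no reassurance, since monolayers show that rise across a wide range of stiffness.

What carries the signal? On gels, stress fibers pull on matrix adhesions, which inflammation enlarges. Above the basal layer, cells rely on junctions, which it weakens, and their border signal seems to need differentiation, which it impairs. That explanation is unproven, but my prediction is less phospho-MLC at 24 hours, with broken outlines. I still expect damaged junctions and nuclear YAP, so neither will tell me that myosin phosphorylation rose.

I will map untreated sections first, looking for basal phospho-Ser19 and suprabasal phospho-Thr18/Ser19 outlines. Then I will calculate treated/control ratios of background-subtracted intensity, overall and by layer. E-cadherin, β-catenin and keratin 10 get an extra 48-hour harvest.

If staining dims, IL-8 induction and a rise in parallel monolayers will show whether the cytokines worked. The evidence for reversal is narrow, so my effect size must come from independent pilot cultures.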